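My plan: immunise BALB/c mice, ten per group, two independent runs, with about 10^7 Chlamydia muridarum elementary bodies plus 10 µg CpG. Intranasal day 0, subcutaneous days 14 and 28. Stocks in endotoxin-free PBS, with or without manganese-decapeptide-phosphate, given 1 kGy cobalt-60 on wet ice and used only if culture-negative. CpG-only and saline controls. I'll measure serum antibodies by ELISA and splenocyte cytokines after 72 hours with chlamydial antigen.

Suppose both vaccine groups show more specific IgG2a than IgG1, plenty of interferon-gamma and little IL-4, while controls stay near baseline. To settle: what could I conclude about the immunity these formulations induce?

Let's start with what irradiation does besides killing. Could it spoil the lipopolysaccharide and lipoproteins that innate receptors recognise? A dose of 1 kGy damages an enormous target like a chromosome but should leave most small lipid structures intact. We also add a strong TLR9 stimulus, so a modest loss would hardly change the response.

Next, the stocks may carry host-cell or serum proteins, which could register if our assay antigen shares them. With purified elementary bodies they are unlikely to dominate, and mock-infected cell antigen would show their contribution.

Then we have the additives. Manganese can stimulate innate signalling, but the pattern appears without it too. CpG steers responses towards Th1 as well as strengthening them, so we can't credit that bias to the bacteria alone. Still, the quiet CpG-only group shows that the recall response requires immunisation with antigen.

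We can conclude that both formulations induce systemic, antigen-specific, Th1-biased immunity. The IgG2a preference and high interferon-gamma with little IL-4 support each other, in a strain that tends towards Th2. Genital immunity, protection against challenge and any advantage from the manganese complex remain to be shown.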